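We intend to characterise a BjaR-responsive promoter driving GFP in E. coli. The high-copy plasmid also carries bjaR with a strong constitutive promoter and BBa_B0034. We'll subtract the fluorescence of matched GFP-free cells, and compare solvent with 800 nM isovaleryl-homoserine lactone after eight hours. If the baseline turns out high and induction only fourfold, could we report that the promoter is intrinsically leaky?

Best answer: Autofluorescence is the usual suspect for a high baseline, but your matched blank deals with that. What concerns me is grading one component while its controller is mass-produced. A little spontaneous activity per molecule becomes a lot per cell. Pharmacologists find that an overabundant receptor, P2Y1, binds its partner arrestin before any drug arrives, leaving little response to measure.

Your equivalent is BjaR, which at this level activates transcription unliganded. You would underestimate the promoter's range and could blame it for the activator's leak.

Knock out bjaR first. Only if the baseline survives should you pursue the promoter or readthrough. If it vanishes, replace the activator's ribosome-binding site with BBa_B0033, nominally a hundredfold weaker, without altering GFP translation. BjaR is in such excess that this lowers leak severalfold and also raises induced output, so induction around a hundredfold is realistic. The half-maximal concentration rises from about 1 nM to a few, well below your dose. Fit full dose responses, and report baseline and plateau separately for each translation strength.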